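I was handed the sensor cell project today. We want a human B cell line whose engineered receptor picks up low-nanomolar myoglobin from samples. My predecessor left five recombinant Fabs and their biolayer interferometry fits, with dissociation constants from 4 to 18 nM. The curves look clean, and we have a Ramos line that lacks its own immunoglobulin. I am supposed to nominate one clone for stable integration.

First I need all five expressed as membrane receptors on those cells. Interferometry measured soluble proteins, whose order may change on cells even though myoglobin is monomeric. I'll match receptor levels with a Fab stain, titrate myoglobin, time the washes identically, and express background-corrected binding as a fraction of saturation. Chasing labeled myoglobin with excess unlabeled protein will give me koff and the half-life, 0.693/koff. Low-nanomolar occupancy decides, with retention as support. There is little evidence on how often rankings flip, so I'll compare both lists and trust the cellular one.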